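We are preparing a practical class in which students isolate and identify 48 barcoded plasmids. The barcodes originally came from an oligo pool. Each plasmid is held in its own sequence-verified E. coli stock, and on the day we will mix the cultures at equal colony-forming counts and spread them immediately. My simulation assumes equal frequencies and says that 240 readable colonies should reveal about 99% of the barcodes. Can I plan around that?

Go ahead with 240 readable colonies. Simulations like yours become too optimistic when frequencies are measured in a DNA pool that is then ligated and transformed, because those steps can leave some designs very rare. Your plasmids are already cloned and verified, and you are balancing the colony-forming cells themselves just before spreading. No pooled cloning or shared outgrowth intervenes.

The ordinary calculation therefore applies. Each colony has a 1 in 48 chance of carrying a given barcode, so expected coverage is 1 − (47/48)^240, or about 99%. Pick a few spares to replace failed reads.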